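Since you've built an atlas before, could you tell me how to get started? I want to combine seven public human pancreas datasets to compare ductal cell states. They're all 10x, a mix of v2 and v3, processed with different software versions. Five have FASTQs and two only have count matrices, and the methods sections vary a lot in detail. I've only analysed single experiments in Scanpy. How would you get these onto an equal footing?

I'd reprocess the five FASTQ datasets identically, build the atlas from those, and then add the other two. Start with a sample sheet covering donor, chemistry, disease, cells versus nuclei, and islet enrichment or culture. Check for reused donors and for deposited BAMs, which bamtofastq can convert back to reads.

Use one Cell Ranger version, reference and intron setting. Inspect each library's barcode rank plot before correcting ambient RNA with SoupX or CellBender, since acinar enzymes and insulin leak everywhere. If calls far exceed expected recovery and the extras have low UMIs and no markers of their own, remove them first with --force-cells modestly above that recovery and then a UMI threshold, as they can inflate SoupX's estimate. Call doublets and set QC thresholds per library, because v2 detects fewer genes. Match the two remaining matrices by Ensembl ID where possible, treating genes absent from their references as missing rather than zero.

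Keep counts in a layer, select 2,000 to 4,000 variable genes across batches, and run scVI with about 30 latent dimensions and sample as the batch. Add the last two datasets with scArches. Harmony on all seven is a simpler first pass, especially without a GPU.

Annotate broad types, then subset the ductal cells and repeat gene selection and integration. Trust states that recur across donors and appear within individual studies before integration, watching for dissociation stress and acinar doublets. For differential expression, use donor pseudobulk counts and compare within studies, since integration cannot rescue a condition confounded with study.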